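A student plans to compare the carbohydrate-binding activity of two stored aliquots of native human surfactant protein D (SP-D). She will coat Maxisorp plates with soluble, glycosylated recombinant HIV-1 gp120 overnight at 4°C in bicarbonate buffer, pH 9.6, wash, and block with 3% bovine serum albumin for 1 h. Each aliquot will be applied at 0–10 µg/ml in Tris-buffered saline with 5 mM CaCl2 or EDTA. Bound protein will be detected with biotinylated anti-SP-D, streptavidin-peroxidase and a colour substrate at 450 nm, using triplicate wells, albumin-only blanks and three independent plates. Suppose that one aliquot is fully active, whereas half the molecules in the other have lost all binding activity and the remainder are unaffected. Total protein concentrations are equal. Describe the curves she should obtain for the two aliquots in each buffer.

I start with what produces the colour, which is SP-D that remains on the plate after washing. Its lectin domains bind gp120 glycans in a calcium-dependent way. Completely inactive molecules should neither occupy sites nor compete, so they wash away even if the antibody could recognise them. The damaged aliquot therefore acts like the good one diluted twofold.

I wonder whether gp120 on plastic exposes sites that would be hidden on a viral envelope. It may, and that would matter for a claim about binding to virions. Here, though, gp120 is simply a glycan-bearing surface, and both aliquots meet the same one. To alter the comparison, adsorption would have to create sites that capture the inactive molecules, which have by assumption lost all binding. The glycans should also survive overnight coating at pH 9.6, so I can dismiss this concern.

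I also consider saturation, since multivalent SP-D can bind tightly. At high concentrations, either aliquot may supply enough active protein to fill the surface, hiding the difference. That would spoil a comparison made only at 10 µg/ml, but a titration with enough low concentrations will reveal it.

In calcium, I expect two rising, saturable curves, with the half-active aliquot shifted twofold to the right on a logarithmic concentration axis. Its signal at 2 µg/ml should match the good aliquot's at 1 µg/ml. After blank subtraction, it should give about half the absorbance in the initial linear region and need twice the total protein for half-maximal binding. Both curves should approach the same plateau, although the weaker one may not reach it by 10 µg/ml. In EDTA, both should be nearly flat and close to the albumin-only background, with any small calcium-independent binding also lower for the damaged aliquot.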